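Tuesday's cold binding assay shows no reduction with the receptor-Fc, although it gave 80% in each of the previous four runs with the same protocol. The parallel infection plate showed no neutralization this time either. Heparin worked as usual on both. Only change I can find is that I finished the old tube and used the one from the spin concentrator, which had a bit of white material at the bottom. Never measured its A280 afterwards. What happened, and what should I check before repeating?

Most likely the receptor-Fc precipitated during concentration, so you added far less soluble protein than you thought. The white material fits that, and heparin working on both plates says the assays were fine.

1. Check for loss first. Spin the tube at about 15,000 g for ten minutes at 4°C and read the supernatant's A280 against its buffer. Appreciable absorbance at 320 nm suggests remaining aggregates. If the concentration is simply low, redose using the measured value.

2. If little protein is there, run supernatant, pellet and any saved flow-through on SDS-PAGE. Protein in the pellet confirms precipitation, while protein in the flow-through means a leaking membrane or wrong cutoff. If it is nowhere, it probably stuck to the membrane.

3. If the concentration is right, suspect soluble aggregates or inactive protein. Size exclusion will reveal aggregates and let you recover the intact dimer.

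Before repeating the binding assay, titrate the cleared supernatant on a small infection plate with heparin alongside. If potency hasn't returned at the corrected dose, use a fresh batch, as the pellet is unlikely to be worth rescuing.

Next time, concentrate in five-minute spins and mix between them, because protein builds up at the bottom of the device. Then clear it, measure the A280 and compare it with the old batch before that runs out.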